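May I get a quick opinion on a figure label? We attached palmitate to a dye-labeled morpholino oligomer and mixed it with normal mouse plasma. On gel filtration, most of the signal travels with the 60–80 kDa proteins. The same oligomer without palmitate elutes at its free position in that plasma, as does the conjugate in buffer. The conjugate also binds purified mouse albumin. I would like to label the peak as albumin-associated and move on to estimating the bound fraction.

Your oligomer has an uncharged morpholino backbone, and without palmitate it runs free in plasma. Peak assignment becomes troublesome with phosphorothioates, whose backbone binds tightly to proteins such as histidine-rich glycoprotein. Those proteins can carry an oligonucleotide in the albumin size range whether or not it has a lipid. Your chemistry lacks that interaction, and your control agrees.

Go ahead with the albumin label. Binding depends on the fatty acid, albumin is by far the most abundant fatty-acid carrier in plasma, and you have shown that it binds your conjugate. There is no reason to screen backbone-binding proteins for this figure.

For the bound fraction, subtract a plasma-only blank, integrate the albumin peak, and divide by the total probe signal. Check column recovery and whether binding changes the dye's brightness. Show the buffer and palmitate-free traces beside the main one, and state the probe concentration. Describe the number as the fraction that remained bound during chromatography, because some complex may dissociate on the column.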